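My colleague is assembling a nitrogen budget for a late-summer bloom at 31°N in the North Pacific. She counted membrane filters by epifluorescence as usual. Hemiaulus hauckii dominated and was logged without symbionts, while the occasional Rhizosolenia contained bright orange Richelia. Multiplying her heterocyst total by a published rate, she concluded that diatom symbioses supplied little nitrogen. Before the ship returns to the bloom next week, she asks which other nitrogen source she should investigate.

Abundant H. hauckii with no apparent symbionts is the entry to question. In this region its Richelia can fluoresce chloroplast red and be invisible on membranes, even when practically all hosts are inhabited. The orange trichomes in Rhizosolenia offer no reassurance, since they stay visible while the others are missed. Her budget may therefore omit most of the bloom's heterocysts.

Before pursuing another source, she should collect live chains by gentle tow, mount them in seawater on glass, count cells from many chains and squash them slightly to separate their contents. Under epifluorescence that transmits red, any trichome bearing a terminal heterocyst makes its host positive. Negatives require dispersed contents, and unreadable cells are recorded apart.

The missing term is bottle-derived hosts per litre × fraction of scored hosts positive × mean heterocysts per positive host. She should add it to the direct Rhizosolenia count. Roughly two heterocysts per host would be plausible, but she needs her own local value.

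Even corrected abundance does not establish nitrogen input, so she should also measure fixation on the return visit.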